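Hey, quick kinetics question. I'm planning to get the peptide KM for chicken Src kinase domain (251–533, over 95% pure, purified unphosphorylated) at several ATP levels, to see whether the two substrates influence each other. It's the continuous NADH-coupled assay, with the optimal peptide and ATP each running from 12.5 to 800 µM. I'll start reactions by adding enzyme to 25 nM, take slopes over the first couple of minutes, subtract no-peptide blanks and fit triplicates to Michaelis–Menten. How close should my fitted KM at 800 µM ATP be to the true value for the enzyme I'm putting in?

Let's follow the phosphate from ATP to the slope. It can go to peptide, to water, or to another Src molecule. The no-peptide blank largely handles water, and any ADP in the ATP stock is consumed before we add enzyme, provided we let the baseline settle.

Transfer to Src matters because phosphorylating Tyr416 would change the enzyme we're measuring, particularly at high ATP. But that reaction needs two Src molecules to meet, and we have only 25 nM. If we generously give the activation loop the efficiency of a good peptide, roughly 10^4 to 3 × 10^4 per molar per second, we convert about 3–9% in two minutes. The loop is probably a poorer substrate than that, and peptide competes with it. We'd need a substantial converted fraction, or a much more active minority, to move KM far, and either should bend the traces upward. Starting with enzyme avoids the ATP preincubation that would make this serious.

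Next we follow the peptide. With a rough kcat of 2–5 per second and KM near 100 µM, we use about 5–13% of the lowest concentration in two minutes. That lowers its average slope by only a few percent and nudges KM slightly upward. ATP is regenerated, so it stays steady.

Finally, each ADP costs one NADH. We use at most about 15 µM, so NADH won't run out, and with the usual excess of coupling enzymes the lag lasts only seconds. The lowest points give small absorbance changes, so they'll be the noisiest.

We should therefore land within roughly 10–20% of the true apparent KM of the unphosphorylated domain at 800 µM ATP, assuming an accurate peptide stock and a KM well inside your range. Go ahead as planned, fitting the linear stretch after the brief mixing lag.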